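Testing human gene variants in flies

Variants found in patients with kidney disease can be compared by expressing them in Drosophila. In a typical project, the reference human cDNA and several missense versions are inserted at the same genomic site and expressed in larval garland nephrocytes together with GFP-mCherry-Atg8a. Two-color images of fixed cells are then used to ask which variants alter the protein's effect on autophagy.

Score each variant by the average GFP brightness of whole nephrocytes, with fainter cells indicating greater autophagic activity. The customary tally of yellow and red vesicles transfers poorly to this tissue. Reporter destruction is thought to be so swift that prominent vesicles never become visible, and the red fluorescence is inconsistent. A variant that stalls autophagy preserves the reporter and could be misclassified as an activator.

Rear all lines at one temperature with one driver and equal numbers of UAS constructs. At fixed, nonsaturating settings, measure background-subtracted GFP within cell outlines in a standard plane. Reduce the measurements to one mean per larva, and divide by the mean of larvae expressing the reference cDNA. Quotients above one suggest less autophagy than with the reference protein, and those below one suggest more.

Experience with this assay differs among laboratories. Before classifying variants, establish that Tor depletion decreases fluorescence and Atg5 depletion increases it against a neutral control. Variants may also change growth or translation, so consequential findings require electron microscopy.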